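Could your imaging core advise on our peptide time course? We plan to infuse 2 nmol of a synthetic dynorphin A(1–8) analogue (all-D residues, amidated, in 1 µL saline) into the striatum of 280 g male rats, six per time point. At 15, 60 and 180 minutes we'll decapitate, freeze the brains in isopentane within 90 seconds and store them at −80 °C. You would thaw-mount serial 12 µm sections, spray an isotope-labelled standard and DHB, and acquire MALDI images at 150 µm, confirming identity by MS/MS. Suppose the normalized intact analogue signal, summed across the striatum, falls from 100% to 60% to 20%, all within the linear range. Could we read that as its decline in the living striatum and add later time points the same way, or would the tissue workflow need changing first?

The main threat to a dynorphin measurement is ordinarily proteolysis after death. Peptidases remain active until freezing and can resume work during thaw-mounting or spraying, and a standard applied to the section cannot correct for earlier losses. For native dynorphin A(1–8), that could justify heat stabilization. This analogue, however, is entirely D-configured and amidated, making it a very poor substrate for those enzymes. With freezing inside 90 seconds and identical handling across groups, there is little reason to expect meaningful loss, and heating would risk the morphology for little gain.

Spreading from the injection site could lower the local signal without removing any peptide from the striatum, but summing serial sections across the structure largely answers that. Small displacements during mounting likewise matter little to a regional total. The labelled standard corrects for local ion suppression and uneven matrix, MS/MS distinguishes the amidated analogue from the endogenous free acid, and the stated linearity excludes saturation at the early time point.

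The reading still requires a similar fraction of the tissue peptide to be extracted at each time, which a sprayed standard does not fully test. Comparison with extracts of adjacent sections by LC-MS would test it. To create this decline, though, recovery would have to fall fivefold in the same structure within three hours. Freezing and sectioning disrupt cellular compartments, the usual acidic organic DHB solvent releases noncovalently bound peptide, and nothing described suggests covalent trapping. That possibility is too weak to warrant a second assay.

The fall can therefore be read, with good confidence and subject to the variation among the six rats, as a decline in intact analogue in the living striatum relative to the 15 minute level. It does not identify the route of loss, although transport out of the region is more plausible than degradation. Keep the tissue workflow unchanged and add the later time points in the same way, reporting any signal that drops beneath the validated range as below quantification.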